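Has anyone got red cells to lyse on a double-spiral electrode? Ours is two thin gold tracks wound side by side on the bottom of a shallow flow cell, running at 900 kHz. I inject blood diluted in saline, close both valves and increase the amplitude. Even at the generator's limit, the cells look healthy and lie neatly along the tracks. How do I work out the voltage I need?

Open the valves and pump across the tracks. Those neat lines suggest negative dielectrophoresis has parked your cells on the low-field track centres. Flow takes them through the strong edge fields, so your existing voltage may suffice.

Start at maximum, wait several transit times, and check that cells enter but neither exit nor accumulate. Work downward in 1 V steps until survivors emerge. Repeat at several speeds, as each has its own minimum. Keep runs short and well under 50 °C, and count effluent cells, since values from straight fingers may not suit spirals.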